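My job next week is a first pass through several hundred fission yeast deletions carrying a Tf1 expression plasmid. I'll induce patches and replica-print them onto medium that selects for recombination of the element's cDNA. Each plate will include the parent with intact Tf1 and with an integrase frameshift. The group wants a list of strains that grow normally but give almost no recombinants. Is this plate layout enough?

The control worth thinking about is the frameshift. With Tf1 expressed from a plasmid in fission yeast, it recombines at around half the normal rate, while an element with stable but catalytically dead integrase manages around two-thirds. That difference matters when someone uses a quantitative score to say that a host mutation affects only integration. A strain could equal the lower control and still miss the higher one.

What am I being asked to pick, though? I want nearly blank patches. Those lie far below either level, and I'm not assigning anything to the integration step. Replica printing doesn't reliably resolve even a twofold drop, so swapping one integrase control for the other would change none of my picks.

The frameshift also does something useful here, because it shows on every plate how much growth remains with no integrase at all.

I'll keep the layout, print the collection, and list the strains that grow well before selection but give little or nothing afterward.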